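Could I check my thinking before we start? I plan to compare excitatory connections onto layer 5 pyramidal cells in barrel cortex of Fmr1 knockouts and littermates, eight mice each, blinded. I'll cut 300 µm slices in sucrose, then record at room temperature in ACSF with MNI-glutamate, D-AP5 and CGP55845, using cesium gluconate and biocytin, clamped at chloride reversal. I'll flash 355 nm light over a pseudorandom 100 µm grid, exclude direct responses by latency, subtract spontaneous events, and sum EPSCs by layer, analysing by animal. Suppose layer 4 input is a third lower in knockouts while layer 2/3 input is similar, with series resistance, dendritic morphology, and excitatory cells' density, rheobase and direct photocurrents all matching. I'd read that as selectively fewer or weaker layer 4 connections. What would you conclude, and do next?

An uncaging map reflects how many presynaptic cells fire, how many spikes each produces, and how much current each spike delivers to your recorded cell. Your interpretation concerns the last of these, so it depends on the first two being equal between genotypes.

Several alternatives are already well covered. Matching series resistance and morphology make poorer voltage clamp or dendritic filtering unlikely. Clamping at chloride reversal minimises inhibitory currents in the recorded cell, and subtracting spontaneous events handles differences in background activity. Direct responses could obscure layer 4 sites along the apical dendrite, but latency exclusion and similar dendrites should make that loss comparable. Room temperature and D-AP5 limit polysynaptic recruitment, while preserved layer 2/3 input argues against generally poorer slices.

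The remaining gap is whether a flash produces the same spiking in layer 4. Matching density, rheobase and photocurrents helps, but rheobase describes the threshold for a somatic current step, and photocurrent describes the drive. Neither measures spike output during a brief dendritic glutamate response. Loss of FMRP can alter channels governing integration and repetitive firing. Also, GABA-A transmission is intact, and the flash excites nearby interneurons, which can suppress spikes in the cells you are trying to recruit. Clamping the layer 5 cell does nothing to prevent that. These effects could differ by layer and run in either direction, so normal layer 2/3 input does not exclude them.

I would conclude that light-evoked layer 4 input is reduced, with a real risk that unequal recruitment explains some of it. I would make one addition: record loose-patch excitation profiles from excitatory cells in layers 4 and 2/3 of both genotypes, using the same solution, laser power and grid spacing, and compare total spikes per cell and the area from which they are evoked. If those match, I would be fairly confident in fewer or weaker layer 4 connections within the slice. If they differ, correct the maps before attributing the deficit to synapses.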